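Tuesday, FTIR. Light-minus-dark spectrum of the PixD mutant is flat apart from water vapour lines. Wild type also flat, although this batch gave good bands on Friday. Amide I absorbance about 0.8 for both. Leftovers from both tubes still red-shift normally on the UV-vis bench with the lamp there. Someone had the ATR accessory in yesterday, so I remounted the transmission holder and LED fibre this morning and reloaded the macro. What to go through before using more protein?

Most likely the light isn't reaching the sample, since both proteins still switch and I've just remounted the fibre. First I'll put a card at the sample position and run the macro. Does the LED come on, and does the spot cover the IR beam position? If there's no light, try manual mode to separate a trigger fault from power or fibre coupling.

Next, compare the macro with Friday's. The LED must be off for the dark scans and on for the light scans. An LED stuck on also gives a flat difference.

Then retest the wild type already loaded, if still hydrated, with five minutes of darkness followed by manual dark and lit scans. Let the purge settle first. No fresh mutant until Friday's bands are back.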